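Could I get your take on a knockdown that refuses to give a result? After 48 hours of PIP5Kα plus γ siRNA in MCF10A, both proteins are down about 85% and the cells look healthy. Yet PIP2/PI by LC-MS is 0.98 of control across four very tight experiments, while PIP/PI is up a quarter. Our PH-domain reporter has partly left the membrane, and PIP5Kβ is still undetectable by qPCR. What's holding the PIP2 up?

Possibly nothing. Combined PIP5Kα/γ knockdown can lower PI itself in viable MCF10A cells. A 20% fall in both PI and PIP2, with PIP unchanged, would give almost exactly your ratios, however tight the replicates, and would fit the reporter.

First compare PI against its internal standard alone in identically seeded cultures, using cell counts or protein to allow for growth. If PI has fallen or could be down 20%, express each lipid that way. These normalizers may be too noisy to resolve 20%. If so, call the result undetermined and titrate a pan-PIP5K inhibitor into the micromolar range for 30 minutes, rechecking PI.

If PIP2 per cell really is maintained, the remaining 15% of kinase may suffice, helped by slower consumption and relief of feedback inhibition. The total could also hide a plasma membrane loss. Unless your method separates isomers, PIP2 includes PI(3,4)P2 and PI(3,5)P2, although these are usually minor. It also includes internal PI(4,5)P2, some made from PI5P by PIP4Ks. The reporter could be misleading too, since PLCδ1-PH binds IP3 and its distribution depends on expression level.

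To test the residual kinase, make the cells resynthesize the lipid. Activate PLC, for example with 100 µM ATP, and sample at 0, 0.5, 2, 5 and 15 minutes, after confirming that controls show a dip. If they don't, express the M1 receptor and use carbachol followed by atropine. A deeper fall or slower recovery after knockdown would show that the residual kinase copes only at rest.

Alongside that, image Tubby-C or stain for plasma membrane PI(4,5)P2. If this also falls, a loss there is credible. If it doesn't, suspect the PH probe and compare cells with matched expression. Match confluence and time since feeding between imaging and extraction, since the EGF and insulin in MCF10A medium both affect these lipids.

If recovery is normal, try isomer-resolving LC and add PIP4K knockdown, bearing in mind that PIP4Ks also restrain PIP5Ks. If you simply need PIP2 to fall, use a recruitable 5-phosphatase, which acts before cells can adapt.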